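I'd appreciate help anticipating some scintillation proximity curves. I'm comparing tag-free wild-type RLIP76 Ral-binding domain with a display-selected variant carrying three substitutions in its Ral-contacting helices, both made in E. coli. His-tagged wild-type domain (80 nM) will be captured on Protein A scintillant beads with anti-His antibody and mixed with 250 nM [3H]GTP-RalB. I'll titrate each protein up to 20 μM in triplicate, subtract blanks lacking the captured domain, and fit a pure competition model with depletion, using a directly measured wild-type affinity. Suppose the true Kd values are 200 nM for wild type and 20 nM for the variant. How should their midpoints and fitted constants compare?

The beads light up when labelled RalB binds the captured domain, and soluble competitor lowers the signal by sequestering RalB. This only reports binding that excludes the wild-type domain, so a variant using another site could look weak. However, three substitutions in the existing contact helices are very unlikely to relocate binding, and both proteins should compete fully.

Depletion shapes the midpoints. Without competitor, about 41 nM RalB is bead-bound. At half signal, about 20 nM is bead-bound, 69 nM is free and 161 nM is held by competitor. The total competitor required is therefore roughly 161 nM plus 2.35 times its Kd.

Expect midpoints of roughly 630 nM for wild type and 210 nM for the variant, only about threefold apart, with the variant curve somewhat steeper. Both should approach the blank by 20 μM. Your fit accounts for depletion, so it should recover Kd values near 200 nM and 20 nM, showing the full tenfold improvement.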